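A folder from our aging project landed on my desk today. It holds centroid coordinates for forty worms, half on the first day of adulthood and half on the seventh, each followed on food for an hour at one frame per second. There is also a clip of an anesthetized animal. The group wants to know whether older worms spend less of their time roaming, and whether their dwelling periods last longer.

I should use a hidden Markov model with Student's t emissions, five degrees of freedom, one covariance for both states, and switching fixed at Δt/τ. Gaussians on log speed are tempting, but a lone twitch could then split a long dwell in two. If twitching differs with age, I would mistake that for a change in persistence.

What goes in? Old worms are slow, so their turning angles will be especially noisy. I will flag reversals by a negative dot product of successive velocities instead. I also want acceleration, since it tracks speed during dwelling, and at reversals I will compute it from the velocities' sum. Speed and acceleration both get asinh(value/noise), with the anesthetized clip supplying the noise.

I will begin at τ = 86,400 s, converge, and allow one unconstrained pass. Then I need to vary τ, because durations may move severalfold, and confirm that shuffled frames barely switch.

Common state definitions will give me occupancy, but I will fit each worm separately too. Older animals might roam just as often, only more slowly.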